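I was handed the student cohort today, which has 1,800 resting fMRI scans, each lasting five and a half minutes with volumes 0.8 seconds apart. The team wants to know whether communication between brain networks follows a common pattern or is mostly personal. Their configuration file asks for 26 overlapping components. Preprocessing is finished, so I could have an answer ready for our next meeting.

A quick run could have me calling connectivity mostly personal when the model created much of the disagreement. With 26 modes, distinct subcomponents must share a time course, and that likely yields false edges. Stochastic PROFUMO at 100–150 modes should hold on to the big networks and add overlapping pieces, giving sparser, much more similar matrices despite our short scans.

I will run 26, 100 and 150. My first job afterwards is counting modes that contain real signal, both overall and per student. Classic PROFUMO can whittle them down to about 40, and I cannot rely on the version change alone. I need to revisit preprocessing for uniform smoothness, about 5 mm FWHM smoothing and no individual SVD reduction.

Then I will correlate students' upper triangles of atanh-transformed partial correlations, trying Tikhonov regularisation at 0.01 first. Cross-validated prediction of a trait we are not studying will settle the size.

I could also mistake shrinkage for a common pattern. I will re-extract time courses without the group prior and see whether agreement persists and split halves still pick out each student.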